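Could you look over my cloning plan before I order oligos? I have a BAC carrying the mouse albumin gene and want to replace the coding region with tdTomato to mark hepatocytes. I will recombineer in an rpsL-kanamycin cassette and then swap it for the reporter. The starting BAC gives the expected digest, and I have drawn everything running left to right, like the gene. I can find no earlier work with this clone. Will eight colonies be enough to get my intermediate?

Counting on eight colonies assumes that your intermediate can propagate, and in one orientation it may not. Although the cassette is temporary and has its own promoter, its direction can determine stability in E. coli. Human transthyretin needs it reversed, but one locus cannot predict albumin, so build both orientations. Keep the homology arms fixed and exchange the primers' cassette-binding segments. Screen a 96-well plate by PCR across both junctions, retransform positives, and keep whichever version retains its digest and streptomycin sensitivity after regrowth. Then insert tdTomato in albumin's direction.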